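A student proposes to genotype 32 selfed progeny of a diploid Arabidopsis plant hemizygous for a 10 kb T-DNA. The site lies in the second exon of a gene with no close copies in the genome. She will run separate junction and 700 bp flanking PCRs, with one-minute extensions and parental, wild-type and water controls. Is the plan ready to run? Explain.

Model answer. The assay infers identity from size, which misleads when a related molecule can give the same signal. In polyploids, for instance, flanking primers that behave perfectly on wild type may amplify another subgenome's copy once both target alleles are interrupted. Homozygotes are then scored as hemizygotes.

That error requires a second locus similar enough to bind both primers, and this gene has none. In a homozygote, the interrupted alleles are too long for the extension time and there is no substitute template, so the 700 bp band will be absent.

The plan is ready. Provided the controls behave, she should read a flanking band alone as wild type, both bands as hemizygous, and a junction band alone as homozygous, expecting about eight plants in that last class.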